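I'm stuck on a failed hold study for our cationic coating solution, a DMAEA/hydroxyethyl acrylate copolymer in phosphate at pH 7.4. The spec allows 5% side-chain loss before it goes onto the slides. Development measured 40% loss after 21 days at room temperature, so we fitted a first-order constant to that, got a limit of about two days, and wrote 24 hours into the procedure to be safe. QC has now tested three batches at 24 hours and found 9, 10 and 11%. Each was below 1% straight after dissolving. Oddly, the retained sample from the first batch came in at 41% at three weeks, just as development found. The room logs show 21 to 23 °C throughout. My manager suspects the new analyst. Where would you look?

I'd look at the first-order fit, because the analyst's results are consistent and reproduce development's. DMAEA hydrolysis starts fast, then slows, probably as accumulating carboxylates repel hydroxide. Fitting only day 21 hides that early burst, predicting 2.4% at 24 hours. You probably cross 5% within 12 hours.

1. Measure three batches at 0, 1, 2, 4, 8, 12 and 24 hours, recording pH. Acidify samples to pH 3 to 4 and analyse promptly.
2. Set the hold from the worst batch's initial rate with a margin, including coating time and any loss at dissolution. Meanwhile, use solution immediately and review slides already coated.
3. If that's too short, validate a chilled, pH 4 concentrate, buffered just before use. Measure its early rate directly, since acid protects far less than tenfold per pH unit. At pH 5 and room temperature, expect only about three days.

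A second analyst testing a split 24-hour sample should settle your manager's concern.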